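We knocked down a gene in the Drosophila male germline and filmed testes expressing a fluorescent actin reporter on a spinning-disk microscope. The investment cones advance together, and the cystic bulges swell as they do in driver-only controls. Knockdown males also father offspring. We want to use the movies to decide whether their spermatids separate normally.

Cones can travel along a cyst without wrapping its spermatids or stripping their cytoplasm. A movie of actin therefore cannot establish either outcome. Offspring cannot fill the gap, because they come from whichever cysts succeeded. Both observations could hold with about half the cysts failing, although how often this happens is unknown.

It follows that you must inspect the finished product. Cross-section testes from several knockdown and control males, two to four days old, for transmission electron microscopy. Since young cysts normally share cytoplasm, choose central cysts with differentiated mitochondrial derivatives, the major one dark. Use controls to see how many unfinished cysts this rule admits.

Wrapping can succeed while clearance fails, so each cyst needs two scores: whether all 64 spermatids have their own membranes, and whether excess cytoplasm remains. Both defective fractions, calculated per male, must match controls within a preset margin. Zero failures in n independent cysts gives a 95% upper bound near 3/n, which clustering makes optimistic. If you find failures, check earlier development before inferring a direct role.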